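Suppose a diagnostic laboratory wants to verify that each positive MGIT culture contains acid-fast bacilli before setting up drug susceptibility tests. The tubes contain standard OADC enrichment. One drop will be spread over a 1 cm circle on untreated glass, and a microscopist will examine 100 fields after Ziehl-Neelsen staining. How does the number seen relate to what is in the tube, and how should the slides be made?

Most people would heat-fix the drop and take the count as a reflection of the culture. To see what that assumes, let C be the concentration of bacilli, V the drop volume and f the fraction of the smear examined. Let r be the fraction of deposited cells still present and visible after staining. Then

expected count = C × V × f × r.

A blank slide argues for low C only when r is reasonably large. With heat alone, r is small enough that around a third of positive cultures look negative. Reading more fields raises f but leaves r untouched.

The useful term to change is therefore r. The enriched broth carries about 0.5% albumin, which UV-C transforms into a coating that lasts through staining and probably traps the bacilli. Counts rise sharply, and false negatives all but vanish.

For two equal drops from one tube, C, V and f cancel, so dividing an irradiated slide's count by a paper-masked slide's count estimates the gain in r. Use that ratio to check your lamp. Heat-fix at 65°C for 2 hours, then irradiate the bare smear before staining, starting at 3.5 mW/cm² × 600 seconds = 2.1 J/cm².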